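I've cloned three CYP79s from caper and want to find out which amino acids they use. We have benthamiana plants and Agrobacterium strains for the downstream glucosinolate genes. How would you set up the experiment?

I'd co-infiltrate each CYP79 with the core pathway and identify the resulting glucosinolates by LC-MS. The leaf supplies the amino acids, and each side chain tells you which was used.

1. Assemble the downstream mix: CYP83, GGP1, SUR1, UGT74 and a sulfotransferase, ideally with a GST and APK2. If available, run the "aliphatic" (CYP83A1, UGT74C1, SOT18) and "aromatic" (CYP83B1, UGT74B1, SOT16) sets separately. Each handles both classes, but the choice can change which product dominates.

2. Test each candidate separately alongside p19 alone, the core pathway without a CYP79, and positive controls such as CYP79A2 (phenylalanine) and CYP79D2 (valine and isoleucine). Core-only leaves make a little benzyl and sometimes 2-methylpropyl glucosinolate. An active CYP79 can suppress this background, so measure every product in every control.

3. Resuspend strains in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone for two hours. Mix at an OD600 of about 0.1 each, including p19, and equalise totals with an empty-vector strain.

4. Infiltrate two leaves on each of five or six plants per treatment, at four to five weeks old. Harvest on day five, pooling within plants, and freeze weighed samples of about 100 mg.

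5. Extract in 1 ml of 70% methanol at 75 °C for ten minutes with sinigrin as internal standard. Bind to DEAE-Sephadex, treat with sulfatase overnight and elute with water.

6. Look for the methyl, isopropyl, 1-methylpropyl, 2-methylpropyl, benzyl, 4-hydroxybenzyl and indolylmethyl products, indicating alanine, valine, isoleucine, leucine, phenylalanine, tyrosine and tryptophan respectively. Confirm increases over core-only with standards, especially for the two methylpropyl isomers. Report unsubtracted values beside the controls. A signal equal to core-only is unresolved, since it could come from host or enzyme.

Watch methyl glucosinolate particularly, since it is usually caper's main one and is easily lost in the solvent front. Start the gradient almost fully aqueous and use caper extract as a reference.

If a candidate gives nothing, check expression and look for oximes without the downstream genes. It might also need a chain-elongated substrate. Co-express elongation genes as a separate treatment, since other products may disappear with them. Yeast microsomes are the better follow-up if you need kinetics or background obscures a weak activity.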